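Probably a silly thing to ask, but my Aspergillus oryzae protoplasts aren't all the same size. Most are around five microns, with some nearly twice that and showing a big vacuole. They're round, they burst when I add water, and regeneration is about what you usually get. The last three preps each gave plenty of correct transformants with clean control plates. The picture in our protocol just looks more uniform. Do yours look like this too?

Yes, that is how a normal A. oryzae prep looks, and nothing you describe needs fixing. A population around five microns with some larger, vacuolated cells is typical.

The spread comes from the mycelium itself. Young hyphal tips tend to release small protoplasts with dense cytoplasm, while older compartments give larger ones with prominent vacuoles. Protoplasts also pinch off in different volumes as they squeeze through gaps in the wall, and vacuoles can expand during digestion. The protocol picture may show a younger culture or simply a tidy field of view.

Your other observations are better measures of quality. Round cells that burst in water have lost their walls, your usual regeneration shows that they are viable, and three rounds of correct transformants with clean controls show that the whole procedure works.

Keep the same culture age, digestion time and osmotic stabiliser, and count both sizes when you adjust the concentration. There is no need to separate them, as extra handling would only cost you yield. I would revisit things only if they began bursting in the stabilising buffer or if regeneration or transformant numbers dropped.

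It is worth photographing your next prep with a scale bar and adding it to the protocol, so the next person knows what a good one can look like.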